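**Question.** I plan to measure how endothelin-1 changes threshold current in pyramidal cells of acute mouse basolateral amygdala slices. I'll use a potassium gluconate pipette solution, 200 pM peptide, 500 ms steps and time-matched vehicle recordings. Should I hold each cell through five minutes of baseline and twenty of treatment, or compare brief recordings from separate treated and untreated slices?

**Best answer.** Most people would worry about drift as the pipette dialyses the cell, but your time-matched recordings account for that.

A subtler issue is sustained exposure of the entire tissue, since a preparation stressed beyond its limits can look specifically inhibited. Cell biologists meet this when bacterial broth harms a sensitive line and the loss is attributed to bacterial products. With endothelin-1, concentrations of 1 nM and up constrict slice vessels, and recordings deteriorate, probably from movement, with loss of spikes.

That requires a dose that makes vessels contract, however. Yours is 200 pM, below the vascular threshold in this very preparation, where recordings last over 30 minutes. Your protocol takes 25.

So hold each cell throughout and use it as its own baseline, which removes much of the variation between cells. Expect threshold current to rise and firing to decline without stopping.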